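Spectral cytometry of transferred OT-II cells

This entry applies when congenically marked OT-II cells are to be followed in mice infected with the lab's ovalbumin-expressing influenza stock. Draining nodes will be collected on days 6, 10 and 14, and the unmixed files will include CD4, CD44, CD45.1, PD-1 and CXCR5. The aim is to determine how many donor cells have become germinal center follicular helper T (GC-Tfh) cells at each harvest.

The customary analysis counts every PD-1^hi CXCR5^hi donor cell as GC-Tfh, which dates that stage too early. In influenza, cells enter this gate ahead of GC formation, with only intermediate Bcl6. Because findings vary among labs, include this check.

1. Count GC B cells and image GL7+ IgD-negative areas in parallel nodes, since T cell surface markers cannot establish that GCs exist.
2. Split CD44^hi donor cells into CXCR5-negative, intermediate and high gates. Hold boundaries and acquisition settings constant so that harvests are comparable.
3. Stain for Bcl6 and export mean fluorescence intensity (MFI), with naive host CD4+ cells as the baseline. Percent positive can conceal differences in amount.
4. Compute (high MFI − naive MFI) / (intermediate MFI − naive MFI). A result near 1 indicates intermediate Bcl6. List raw MFIs too, because the denominator can shift and no cutoff is validated.
5. Compare day 6 with day 14. If the gate fills only after GCs appear, gate normally. If early cells already match peak Bcl6, assign stage from step 1. If they are intermediate, combine intensity with step 1, and exclude pre-GC harvests from the GC-Tfh count.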